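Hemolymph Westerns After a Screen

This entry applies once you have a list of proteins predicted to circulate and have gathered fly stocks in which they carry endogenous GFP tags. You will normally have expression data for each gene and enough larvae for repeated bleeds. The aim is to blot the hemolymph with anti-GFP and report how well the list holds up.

1. Add five or more similarly tagged, known circulating proteins covering the candidates' abundance, size and processing. One bright control conceals that half or more may be missed.
2. Bleed, load and score all lines alike, so their rates are comparable.
3. Divide undetected controls by all controls. This estimates the false-negative rate, although loosely with few lines.
4. Compare the candidates' detection rate with the controls' rate, which approximates what an entirely correct list would achieve.
5. Record blank candidates as inconclusive whatever their expression, because plentiful mRNA does not guarantee a visible fusion.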